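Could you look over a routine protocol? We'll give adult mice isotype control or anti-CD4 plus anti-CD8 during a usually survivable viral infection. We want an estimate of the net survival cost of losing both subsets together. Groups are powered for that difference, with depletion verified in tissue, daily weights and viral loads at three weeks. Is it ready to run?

Removing two interacting components at once does make me pause, because one left alone can cause harm that removing both conceals. Mice missing one T cell subset can fare worse than mice missing both. Results differ among models, so anyone screening for a role of either subset should check with single depletions from the start.

That only misleads, though, when the combined result is used to infer what the separate losses would do. You want the net cost of losing both, and your two groups measure precisely that.

Run it as written. Compare survival by log-rank test, give the survival difference with its confidence interval, and report it alongside weight recovery and late viral load as the effect of combined depletion.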